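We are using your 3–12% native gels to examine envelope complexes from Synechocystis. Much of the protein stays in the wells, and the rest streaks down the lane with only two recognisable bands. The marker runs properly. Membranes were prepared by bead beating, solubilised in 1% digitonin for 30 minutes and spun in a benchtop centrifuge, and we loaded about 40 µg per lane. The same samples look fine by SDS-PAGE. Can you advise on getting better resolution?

The likeliest cause is incompletely solubilised membrane reaching the wells. Synechocystis preparations are rich in thylakoids, digitonin is mild, and a benchtop spin leaves small fragments suspended. Your marker suggests the gel and buffers are fine, while SDS dissolves these fragments and so hides the problem.

First, clear the extract at 100,000 g for 30 minutes at 4 °C, or use 20,000 g for 45 minutes if you have no ultracentrifuge, and avoid the pellet. Set the detergent by its ratio to protein: with membranes at 2 mg/mL, compare 1%, 2% and 3% digitonin for an hour on ice, alongside 1% DDM. Load 10 to 20 µg. For blue native runs, add Coomassie G-250 just before loading, at a quarter of the detergent concentration, and start with dark blue cathode buffer, changing to light blue a third of the way down. Run cold at 150 V.

Salt and DNA are the next suspects, particularly if the extract is viscous. Treat the lysate with Benzonase and 2 mM magnesium chloride, then wash the membranes twice, which also removes much of the phycobiliprotein. Resuspend in 50 mM Bis-Tris, pH 7, with 10% glycerol and no more than 50 mM NaCl. Avoid potassium, and bead beat in short bursts with cooling, since heat causes aggregation.

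One gel should settle it. Run your present extract beside the same extract after ultracentrifugation, then the detergent series, and blot supernatants and pellets for your target. Improvement after spinning implicates fragments, while improvement with more detergent means it was limiting. If the target stays in the pellet, try DDM with 2 mM EDTA and a lysozyme pretreatment, as outer-membrane proteins can be anchored to the cell wall.

If your two bands are green, they are probably photosystems, which make handy internal controls. Should those sharpen while your complexes remain obscured, enrich the envelope membranes on a sucrose gradient or by two-phase partitioning before solubilising.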